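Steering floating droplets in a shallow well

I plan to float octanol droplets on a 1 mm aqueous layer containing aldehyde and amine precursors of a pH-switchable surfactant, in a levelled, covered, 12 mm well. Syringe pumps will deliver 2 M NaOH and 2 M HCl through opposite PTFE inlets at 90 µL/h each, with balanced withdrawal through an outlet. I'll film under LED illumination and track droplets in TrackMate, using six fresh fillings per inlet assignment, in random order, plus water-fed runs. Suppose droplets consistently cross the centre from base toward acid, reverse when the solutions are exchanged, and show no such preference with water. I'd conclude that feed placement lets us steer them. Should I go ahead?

At these concentrations, the feeds do more than set pH. The well holds roughly 110 µL, so the combined flow replaces its volume in about 40 minutes. The base is roughly 8% denser than water and the acid roughly 3%, so both can spread along the floor and drive return currents at the surface. Neutralization also produces salt and, at a rough estimate, 3 mW of heat. Any of these could move a droplet alongside the intended surface tension gradient, and water feeds would reproduce none of them.

That would matter if you were claiming that surfactant switching caused the motion. Your claim is only that feed placement steers the droplets, and buoyancy, heating and salt gradients are all consequences of feed placement. The same goes for octanol dissolving and lowering the surface tension, or strong acid hydrolysing the imine. They may change the mechanism without undermining the steering.

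The real rivals are biases fixed to the apparatus. In a 12 mm well, the meniscus extends over much of the surface and can draw droplets toward the wall or centre. The PTFE inlets may distort it locally or capture octanol, the outlet pulls liquid toward itself, and the LED could warm one side. None of these should carry droplets across the centre in a direction that reverses when the solutions are exchanged, and the water runs test for a preference caused by pumping alone. Precursor washout and accumulating salt could weaken the response over time, but fresh fillings reset both, and fading would hardly create a consistent reversal. The cover limits draughts and evaporation.

I'd go ahead as planned. If the crossings and reversal appear as described, I'd be quite confident that feed placement steers the droplets under these conditions. The risk of a misleading result is low for that claim, which leaves the driving force open.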